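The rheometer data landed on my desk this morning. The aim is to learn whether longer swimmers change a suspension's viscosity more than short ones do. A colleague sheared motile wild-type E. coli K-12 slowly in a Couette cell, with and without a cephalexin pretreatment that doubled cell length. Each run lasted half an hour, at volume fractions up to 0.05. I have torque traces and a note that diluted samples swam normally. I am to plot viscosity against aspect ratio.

What stands out is that the long cells were made with cephalexin in a strain that still has flu. Its product, Antigen 43, can aggregate elongated cells much more strongly, and torque alone cannot distinguish clumps from a shape effect. Half an hour of crowding offers plenty of encounters that a diluted motility sample never sees. Normalizing to the lowest density would leave that difference in place.

I will rerun both preparations at 0.05 for the full time, withdraw samples gently, and compare them by microscopy and settling. If neither aggregates, I can keep the traces. If Antigen 43 produces clumps, both lengths need remeasuring in a flu deletion. To trust that mutant, I need its untreated cells to behave like the parent in collective flow and chemotaxis, and here in viscosity too. Its long cells must also swim properly and finish a run dispersed. Persistent clumps would make me suspect another adhesin.

I know of no dependable correction for the old traces. The aspect ratio plot must come from dispersed suspensions at equal volume fractions.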